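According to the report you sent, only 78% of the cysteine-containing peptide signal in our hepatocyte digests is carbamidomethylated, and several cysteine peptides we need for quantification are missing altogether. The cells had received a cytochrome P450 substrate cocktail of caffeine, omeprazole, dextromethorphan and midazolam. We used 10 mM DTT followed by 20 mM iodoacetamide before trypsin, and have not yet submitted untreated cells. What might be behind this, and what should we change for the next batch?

The likeliest cause is too little iodoacetamide for the DTT present. DTT has two thiols, so 10 mM can consume essentially all of your 20 mM reagent. The cocktail is an unlikely explanation: omeprazole at neutral pH can form cysteine adducts that may survive DTT, but at usual micromolar doses it should affect very little of the total.

For the next batch, denature in fresh 8 M urea with 50 to 100 mM ammonium bicarbonate, pH 8. Reduce with 5 mM DTT for 45 minutes at room temperature, then add 20 mM iodoacetamide for 30 minutes in the dark. Dissolve the iodoacetamide just before use, as degraded reagent is the next suspect, and check the lysate's pH, because alkylation slows considerably below 7.5. Quench with another 10 mM DTT and dilute below 2 M urea before adding trypsin.

Incomplete unfolding could also leave cysteines inaccessible, especially if your targets are membrane proteins such as P450s. In that case, reduce in 5% SDS at 60 °C, cool, alkylate and clean up by S-Trap or SP3.

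The missing peptides may simply be unalkylated or disulfide-linked, and so overlooked. Send us their identities so we can check the existing data with carbamidomethylation as a variable modification, along with cysteine oxidation and off-target alkylation. If you have digest left, the quickest test is to reduce and alkylate an aliquot again, desalt it and resubmit it. Recovery of those peptides would confirm a preparation problem and could rescue this batch.

Please also include vehicle-treated cells, processed alongside the treated ones, in a small pilot. Both should exceed 95% alkylation. Peptides missing only after treatment would justify a search for drug adducts, including omeprazole adducts with and without the pyridine portion. If they are missing from both while other peptides from the same protein are present, they are probably poorly suited to detection, and we would try a targeted run, alternative peptides or a second protease.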